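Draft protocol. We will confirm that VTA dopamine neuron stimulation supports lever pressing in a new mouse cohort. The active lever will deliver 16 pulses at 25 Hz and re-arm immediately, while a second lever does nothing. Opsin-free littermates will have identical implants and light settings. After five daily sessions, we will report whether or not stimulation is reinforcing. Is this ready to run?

Comments. Light alone might encourage pressing, but the littermates cover that. The schedule is also lenient, and lenient tests can make partial activity look complete, much as a brief supply of β-catenin suffices to activate sea urchin skeletal genes. Immediate re-arming can thus conceal differences between trains that a 1 s lockout exposes, although labs vary and anyone ranking trains should check.

You ask only whether one train reinforces at all. A ceiling could make a modest reinforcer look strong, but the answer would be yes either way.

1. Keep immediate re-arming.
2. Run all five sessions as drafted.
3. Check that active presses exceed both inactive presses and the littermates' active presses.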